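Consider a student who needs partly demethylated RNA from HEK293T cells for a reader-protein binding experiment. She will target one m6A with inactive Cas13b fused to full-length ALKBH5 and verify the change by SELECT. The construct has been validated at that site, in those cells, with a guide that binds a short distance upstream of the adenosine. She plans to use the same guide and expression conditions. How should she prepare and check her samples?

SELECT data arise from DNA probes that are elongated and ligated at a chosen adenosine. Methylation hinders these reactions, so successful editing yields more qPCR product for a given amount of transcript.

Guide placement can spoil such an experiment when the editor is inactive Cas13a joined by a short linker to the isolated ALKBH5 catalytic domain. In human embryonic stem cells, that construct can work with covering guides and fail with adjacent ones. Reach depends on construct geometry, however, and the student's full-length Cas13b fusion is already validated with an offset guide in her exact setting. The conventional design, which leaves the adenosine single-stranded as ALKBH5 prefers, is therefore appropriate.

She should express the editor under the established conditions, alongside a non-targeting guide and the inactive H204A fusion with her targeting guide. She then runs SELECT and normalises to transcript abundance, remembering that the percentage increase is not the fraction of m6A removed. She should keep the upstream guide and use the samples once they show an increase that the controls lack.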